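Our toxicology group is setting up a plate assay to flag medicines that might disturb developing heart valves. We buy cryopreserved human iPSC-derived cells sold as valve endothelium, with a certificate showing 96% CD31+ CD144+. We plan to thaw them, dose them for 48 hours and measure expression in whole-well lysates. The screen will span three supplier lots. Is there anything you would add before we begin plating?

I would add a subtype sort for each lot. The certificate establishes that the cells are endothelial, but vascular cells pass the same test. Their responses could mask an endocardial effect or make lots disagree.

Let the cells recover, then label them live for CD144, LEPR and CLDN5 with a viability dye. Plate the CD144+ singlets that are LEPR+ and CLDN5−, which represent endocardium including valve cells. Count the CLDN5+ vascular cells and dose them in separate wells to see which responses are shared. If the supplier offers NPR3-selected cells instead, decline, because that selection favors chamber endocardium and drops valve endothelium.

Buy antibodies that bind extracellular epitopes. Many CLDN5 reagents cannot reach their target in intact cells and would make any lot look clean, so always run unfixed vascular cells as a positive control. Place gates with fluorescence-minus-one controls.

Try one vial first, as performance across lines is unproven. By qPCR, both fractions should retain CDH5, while your assay cells should be richer in LEPR and TMEM108 and poorer in CLDN5 and PDGFB. Report hits as effects on fetal-like, endocardial-enriched cells.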